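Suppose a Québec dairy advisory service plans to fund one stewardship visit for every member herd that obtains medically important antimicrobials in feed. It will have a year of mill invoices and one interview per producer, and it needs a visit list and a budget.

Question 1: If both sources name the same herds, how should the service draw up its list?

It should check every member herd against prescriptions and premix sales from all attending veterinary practices, then add the extra buyers. Handwritten prescriptions and earlier ones still valid belong in the search. For medically important drugs alone, staff should match prescriptions to deliveries or clinic sales, and deliveries back to prescriptions. A purchase or reported use in any source earns a visit, while unfilled prescriptions are listed separately.

Question 2: Why could a budget based on the two matching sources be too small?

Both can overlook the same eligible herds. Invoices do so because premix sold by a veterinarian bypasses the mill. The reason interviews do so is unknown. Every overlooked herd is a visit left unfunded.

Question 3: If veterinary records are unavailable, can the service simply scale up its count?

No. The size of the undercount rests on too few herds to supply a multiplier, and scaling wouldn't identify which farms to visit. The service should schedule the known herds and present both the count and the budget as minimums.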